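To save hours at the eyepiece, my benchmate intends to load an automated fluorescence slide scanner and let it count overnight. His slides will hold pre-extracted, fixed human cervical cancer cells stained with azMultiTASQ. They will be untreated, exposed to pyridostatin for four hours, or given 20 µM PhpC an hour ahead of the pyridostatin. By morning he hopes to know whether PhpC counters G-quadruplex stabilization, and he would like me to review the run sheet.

Nearly everyone would begin by checking whether the two-drug slides have fewer foci than the pyridostatin slides. Yet in HeLa cells stained like this, PhpC alone raises cytoplasmic counts roughly four- to fivefold. Whatever instrument does the counting, that comparison blends PhpC's own effect with the response he wants.

He should read pyridostatin against untreated, and both drugs against PhpC alone. Because an elevated baseline deflates fold changes, he also needs an independent readout. I would approve the run once it includes PhpC-only slides and a four-condition γH2AX set using 10 µM pyridostatin.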